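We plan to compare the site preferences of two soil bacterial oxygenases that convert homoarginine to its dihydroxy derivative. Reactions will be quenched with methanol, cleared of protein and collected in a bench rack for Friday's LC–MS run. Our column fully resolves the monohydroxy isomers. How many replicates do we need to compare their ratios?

Coelution would be the usual concern, but your column settles that.

Look instead at the days between stopping and measuring. Fragile molecules go on changing, so a late reading shows less of them and more of whatever they become. The enzyme ACE2, for instance, loses its purification tag while waiting in culture medium, probably by trimming itself, and so seems poorly expressed.

Your dihydroxy product may likewise shed a hydroxyl, leaving an isomer neither enzyme made. Both could look unselective, and replicates would repeat the error.

The close relative Nδ,Nω-dihydroxyarginine disappears without enzyme, probably reverting to monohydroxyarginine. For homoarginine this is only a suspicion, so run a pilot. Add an internal standard to a quenched, protein-free sample, analyze it immediately, and repeat after hours, a day and a week at room temperature. Any isomer that grows as the dihydroxy product falls has a nonenzymatic source. Then choose your replicate number from the scatter among promptly analyzed reactions.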